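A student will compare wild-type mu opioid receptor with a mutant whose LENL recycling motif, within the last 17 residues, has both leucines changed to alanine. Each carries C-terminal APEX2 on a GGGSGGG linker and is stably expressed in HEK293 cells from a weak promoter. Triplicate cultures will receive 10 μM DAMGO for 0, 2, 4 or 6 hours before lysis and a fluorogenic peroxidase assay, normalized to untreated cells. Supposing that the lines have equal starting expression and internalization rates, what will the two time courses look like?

I start with the receptor at the surface, where DAMGO sends both versions into endosomes equally fast. Wild type can then return through LENL-dependent sorting, whereas the mutant is more often diverted to lysosomes.

Could APEX2 hide the motif and make both behave like the mutant? It would have to block most recognition. But LENL is an internal sequence that needs no free C-terminus, unlike a typical PDZ ligand, and the remaining tail residues and flexible linker provide space. Substantial obstruction seems unlikely, and weak expression should avoid saturating the sorting machinery.

Next I ask whether the enzyme could outlive its receptor. It starts in the cytosol, but is carried into intraluminal vesicles and ultimately exposed to lysosomal proteases. Any delay in its destruction would postpone both declines without erasing the difference. Surface and endosomal receptors still count after lysis, so internalization alone loses no signal.

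I expect both curves to start at 100% and fall, with the mutant falling faster. The gap may be small at 2 hours but should be clear by 4 to 6 hours. As a rough estimate, wild type might retain 60 to 80% at 6 hours and the mutant 30 to 50%, reflecting greater degradation when recycling fails.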